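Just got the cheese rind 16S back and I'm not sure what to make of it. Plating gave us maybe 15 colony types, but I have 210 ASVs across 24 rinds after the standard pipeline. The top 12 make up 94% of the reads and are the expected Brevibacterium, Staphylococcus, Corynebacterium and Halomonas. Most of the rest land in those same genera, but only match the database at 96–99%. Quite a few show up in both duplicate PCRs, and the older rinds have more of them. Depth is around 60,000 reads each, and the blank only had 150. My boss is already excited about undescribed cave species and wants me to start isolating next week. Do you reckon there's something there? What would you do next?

My bet is that most of the extras are PCR artefacts, especially chimeras between your abundant species. These land in the same genera, slip through default filters and recur in duplicates. Differing 16S copies within a genome and real strain variation probably explain some more. Your blank argues against contamination, but a 96–99% match over a short amplicon can't establish a new species.

Spend a day on the sequences first. Confirm that primers were trimmed, then align the rare ASVs against the top 12. A chimera matches one parent on the left and another on the right, and appears where both are abundant. Older rinds could simply have more parents or more template. Variants at a fixed ratio to one parent suggest gene copies or recurrent errors. BLAST whatever remains against NCBI, since your database may lack cheese organisms.

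Then resequence a few young and old rinds with diluted template, about five fewer cycles and longer extension. Include mixed DNA from your isolates, because any variants absent from their individual profiles show what the method creates. Try a second polymerase alongside yours, such as KAPA HiFi or AccuPrime, since even high-fidelity enzymes can make many chimeras. Let the isolate mix show which makes fewer under your conditions.

I'd tell your boss that novelty is possible but unproven. Next week, sequence full-length 16S from your 15 colony types and freeze spare rind. If candidates survive, try marine agar and salted media at cave temperature for several weeks, then confirm novelty by genome sequencing.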